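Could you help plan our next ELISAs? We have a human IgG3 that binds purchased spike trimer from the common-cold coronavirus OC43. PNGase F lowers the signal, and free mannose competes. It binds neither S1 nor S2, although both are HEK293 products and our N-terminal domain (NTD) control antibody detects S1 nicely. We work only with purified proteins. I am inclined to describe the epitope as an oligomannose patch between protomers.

Your NTD control shows only that its own epitope is available on S1. Your IgG3 could fail on S1 yet bind isolated NTD as strongly as trimer, even with everything made in HEK293 cells. This pattern rests on few antibodies, so test it without presuming the outcome.

First, buy the NTD and the other available domains, and titrate them beside S1, S2 and trimer. Stay with IgG3, and aim for two controls per domain.

Second, mannose competition does not establish an oligomannose epitope. Compare ordinary antigen with GnTI-deficient material of verified lower mass. A decline implicates processed glycans.

Third, commission single knockouts of all N-linked sites in any domain that binds, complex ones included. Normalize each curve's area to wild type, and check sites with reduced values against site-specific mass spectrometry.

Fourth, verify those sites in soluble trimer with individual knockouts, a combined knockout and a domain deletion, since fragment binding can be incidental.

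If no domain binds, pursue your interprotomer idea directly in the trimer. None of these assays establishes neutralization.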